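**Tracking Ascophyllum biomass where mussels settle**

When you remeasure Ascophyllum in permanent plots, mussels can spoil the usual biomass predictor, length times maximum circumference squared. Field experience in a dense, sheltered subarctic stand suggests that mussels inflate maximum circumference, by an unknown amount, and that heavy settlement makes shoots hard to separate without breakage. You then risk overestimating biomass and damaging the plants you are following.

The likely cause is that mussels add bulk and bind shoots with byssus threads, though loosely gathering a tangled canopy could also add girth. If mass scales with circumference squared, 10% extra girth adds 21% to the estimate, so changing settlement could resemble growth and loss.

One workable alternative is basal circumference, which can be measured with little disturbance, though how much error it removes is not established. For individuals over 10 cm, record length from holdfast to longest tip, and circumference around all shoots 2–3 cm above the holdfast. Record only length for those of 2–10 cm, and count smaller ones. Keep tape height and tension constant, and note fouling.

Calibrate by measuring, harvesting, cleaning and weighing plants outside the plots. Regress log mass on log(length × basal circumference), or on log length for the 2–10 cm class. Back-transform with a bias correction, sum the masses and divide by plot area.

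In harvested Ascophyllum, length times maximum circumference squared predicts biomass better than length times basal circumference, with roughly half the scatter on the log scale. Keep it for harvested, cleaned plants and for stands that stay free of mussels and separate easily.

To choose between them on a fouled shore, take about 20 heavily fouled individuals outside your plots. Measure length and both circumferences twice in place, noting breakage. Then harvest, clean, remeasure and weigh them. A circumference passes if measuring it breaks no shoots and its readings agree both between repeats and after cleaning. Prefer maximum circumference if it passes, and otherwise try the base. If both are inflated, estimate the bias by comparing these plants' predicted and actual weights.

Settlement varies between years, so wherever mussels are likely, record length and basal circumference at every census from the start. Add maximum circumference only while shoots separate without damage.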